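A poor gene count from the assembler SOAPdenovo-Trans is easily misread as a poor RNA sample. However, the mild read cleaning that suits other assemblers can hobble this one, probably by leaving errors that it tolerates badly.

Similarly, a protein may seem intrinsically harder to express than its relative until both are moved to another plasmid, possibly because the RNA leader affects them differently. In each case, standardising a step penalises one candidate.

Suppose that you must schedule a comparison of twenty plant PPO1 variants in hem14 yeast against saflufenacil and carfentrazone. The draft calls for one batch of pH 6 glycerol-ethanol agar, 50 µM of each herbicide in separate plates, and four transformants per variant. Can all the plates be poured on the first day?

That schedule fixes one condition for unlike compounds, so either may be caught outside its useful range. Like the cleaning rule or plasmid, the agar takes sides: pH 6 favours carfentrazone and weakens saflufenacil. At these doses, the whole batch could yield growth that merely resembles resistance. Book a preliminary round to establish each herbicide's own pH.

1. Prepare pH 3 and pH 6 agar, acidifying after autoclaving and cooling.
2. Test wild type on both, in twofold steps around 500 µM saflufenacil and 100 µM carfentrazone. Hundreds of times the enzyme IC50 may be necessary.
3. Select conditions that nearly eliminate growth, probably pH 3 for saflufenacil and pH 6 for carfentrazone.
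4. Only then pour the full set, including controls matched for pH and DMSO.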